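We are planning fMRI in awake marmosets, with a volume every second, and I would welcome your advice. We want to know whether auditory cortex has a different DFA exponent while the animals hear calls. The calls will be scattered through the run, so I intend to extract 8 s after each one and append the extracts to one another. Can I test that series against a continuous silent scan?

Cut the silent scan too. In young adults' visual working-memory fMRI, joining short, phase-locked segments generally raises the exponent and removes most of the gap from similarly segmented rest. For marmosets with your timing, assume neither a rise nor an unchanged exponent. Divide an equal duration of silence into nonoverlapping 8 s pieces, shuffle and join them, and fit both series over identical small scales. Differences in order and gaps may leave some bias. Report calls versus shuffled silence, globally and in auditory cortex, as a difference between conditions.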